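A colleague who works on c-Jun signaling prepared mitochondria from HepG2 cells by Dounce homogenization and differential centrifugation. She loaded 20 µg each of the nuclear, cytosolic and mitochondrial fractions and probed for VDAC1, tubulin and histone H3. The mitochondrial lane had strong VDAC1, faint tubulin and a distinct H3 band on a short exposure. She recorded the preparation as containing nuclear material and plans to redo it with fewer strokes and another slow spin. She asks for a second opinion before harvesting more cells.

The nuclear marker on this blot is a histone, so her reading is right. A supposedly nuclear band can mislead when the protein also resides in mitochondria, as c-Jun and Jun-D do in HepG2. Had she judged purity by either factor, she might have been discarding a clean preparation. But c-Jun is only her research subject. H3 is a structural component of chromatin, and a distinct band on a short exposure indicates nuclear carryover.

She should go ahead with the repeat as follows.

1. Homogenize on ice with fewer strokes. Ruptured nuclei release chromatin fragments that can escape the slow spin and come down with the mitochondria.
2. Pellet the nuclei at about 720 × g for 7 minutes. Collect only the upper 70% of the supernatant, keeping the tip well away from the pellet.
3. Repeat that spin in a fresh tube, as she proposes. Some yield will be lost, but there is real contamination to remove.
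4. Bring down the mitochondria from the cleared supernatant at 10,000 × g for 12 minutes.
5. Load 20 µg of each fraction again. Stop the gel before the dye front runs off and transfer to a 0.2 µm membrane, because H3 runs near 17 kDa and is easily lost.
6. Probe with the same three antibodies. Check that H3 is strong in the nuclear lane before trusting a blank elsewhere.
7. Accept the new preparation if VDAC1 is enriched, tubulin is faint, and H3 is absent or barely visible on a long exposure.

Passing these checks will not exclude endoplasmic reticulum or other organelles that pellet with mitochondria, which would need their own markers. For the question she asked, her antibodies, her conclusion and her remedy are all appropriate.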